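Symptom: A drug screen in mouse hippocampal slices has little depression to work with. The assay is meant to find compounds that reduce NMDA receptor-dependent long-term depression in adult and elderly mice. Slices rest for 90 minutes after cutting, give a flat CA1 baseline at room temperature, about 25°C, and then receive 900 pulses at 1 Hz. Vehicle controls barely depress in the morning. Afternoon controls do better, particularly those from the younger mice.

The telling detail is that controls improve as the day passes. Depression induced at 1 Hz can need hours after slicing to emerge fully, and longer in elderly tissue. Early runs can thus mimic drug block or an age deficit, even with matched rests.

To fix this, log each dissection and begin stimulation 5–7 hours afterward, spreading ages and treatments evenly across that period. This guidance comes from limited rat work. Before screening, graph vehicle depression against elapsed time for each mouse age, and use a period where both curves are flat.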